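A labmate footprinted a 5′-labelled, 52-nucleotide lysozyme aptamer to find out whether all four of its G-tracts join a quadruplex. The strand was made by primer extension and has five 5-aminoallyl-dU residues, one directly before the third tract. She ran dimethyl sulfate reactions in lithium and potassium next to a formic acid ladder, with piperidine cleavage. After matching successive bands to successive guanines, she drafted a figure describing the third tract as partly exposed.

Reassign the bands before calling that tract exposed, counting aminoallyl-dU (X) in every reaction lane. X is cleaved where thymine would be silent, so the ladder shows A+G+X and dimethyl sulfate shows G+X. Her exposed guanine may be the neighbouring X, and each earlier X band would shift her count by another guanine. She should align a distinctive cluster with the sequence, then compare potassium with lithium at genuine guanines only. The precedent is just one aptamer, so she can test the disputed band in a thymine version, where it should vanish.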